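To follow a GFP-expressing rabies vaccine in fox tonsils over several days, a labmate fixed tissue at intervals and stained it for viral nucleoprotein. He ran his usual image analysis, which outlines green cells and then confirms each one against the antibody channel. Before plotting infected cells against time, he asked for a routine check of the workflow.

The order of the channels needs reversing. Although the markers match on the first day, nucleoprotein builds up thereafter, and some strongly positive cells show no GFP. His software never outlines those cells, so later counts fall short and can mimic clearance. He should find foci and define infected cells by cytoplasmic nucleoprotein, using unvaccinated and secondary-only controls to set the cutoff. GFP should be recorded afterward and never used to exclude a cell. Support for this pattern is only qualitative, so he should also report each day's fraction lacking GFP.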